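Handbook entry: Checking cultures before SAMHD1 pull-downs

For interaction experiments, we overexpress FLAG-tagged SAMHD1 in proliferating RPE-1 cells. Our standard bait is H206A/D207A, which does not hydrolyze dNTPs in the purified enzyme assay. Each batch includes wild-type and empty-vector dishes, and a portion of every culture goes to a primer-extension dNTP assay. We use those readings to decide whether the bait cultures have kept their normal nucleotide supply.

1. Confirm the construct's identity, because the kind of defect determines the prediction. Regulatory mutants such as D137A can lower cellular dNTPs when overexpressed, even if they seem inactive as pure proteins. Our bait has lost metal-binding residues of the catalytic site, so that concern does not apply. Expect it to match empty vector, and use it as the inactive control.

2. Blot for FLAG and confirm similar amounts of bait and wild type. An unchanged pool says little if the protein was never made.

3. Read each dNTP from its standard curve and normalize to cell number, so that unequal harvests do not resemble depletion.

4. Check that wild type lowers the pools, which shows that the assay can detect SAMHD1 activity.

5. Compare bait with empty vector across independent cultures. Experience with SAMHD1 mutants differs between laboratories, so verify the match in your own cells.

6. Proceed with the pull-down when the bait readings fall within the usual vector range. An additional null construct is unnecessary, because the bait already is one.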